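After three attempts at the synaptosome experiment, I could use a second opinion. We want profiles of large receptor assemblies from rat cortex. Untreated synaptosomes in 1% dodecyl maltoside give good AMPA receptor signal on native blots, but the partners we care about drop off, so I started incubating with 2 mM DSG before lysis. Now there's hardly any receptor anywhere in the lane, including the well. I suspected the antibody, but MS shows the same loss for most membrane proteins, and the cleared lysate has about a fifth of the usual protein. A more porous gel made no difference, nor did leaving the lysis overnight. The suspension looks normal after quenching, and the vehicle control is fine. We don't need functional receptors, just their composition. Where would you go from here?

Your receptors are almost certainly in the clearing pellet, because DSG has made the synaptosomes resistant to mild detergent. Confirm by dot blotting equal proportions of SDS-treated total, supernatant and pellet against the vehicle control.

Since you only need composition, I would try 1% SDS at room temperature, letting the cross-links hold partners on. Run your porous gel without Coomassie, with 0.1% SDS in the cathode buffer. This may not suit synaptosomes, so titrate 0.05 to 2 mM DSG and check that high-mass receptor signal appears only with cross-linking. Treat masses as apparent.

Otherwise, solubilise first in 1% digitonin or GDN, which often preserve partners better, then cross-link the cleared extract with 0.1 to 0.5 mM DSG in HEPES for 30 minutes on ice. Quench with 50 mM Tris. Include an uncross-linked sample, as gentler detergent alone may suffice.

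Failing that, use cleavable DSP, extract in SDS without reductant, dilute into Triton, immunoprecipitate alongside an IgG control and reduce before MS. That gives composition, though not assembly sizes.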